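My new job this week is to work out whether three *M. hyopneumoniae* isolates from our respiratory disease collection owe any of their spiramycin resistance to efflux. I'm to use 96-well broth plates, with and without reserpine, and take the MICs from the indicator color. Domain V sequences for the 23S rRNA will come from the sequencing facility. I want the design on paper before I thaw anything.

First I must get the reserpine dose right, and my working choice is 5 µg/mL. Adding the textbook 20 µg/mL inhibits this species with no macrolide in the well. Since color is my only readout, I could mistake struggling cells for cells with blocked pumps. At 5 µg/mL they grow normally. I suspect the compound itself, but can't yet dismiss its solvent.

Those facts apply to the ATCC 25934 lineage in one medium, so my three isolates get a preliminary run without spiramycin. I'll seed replicates at 10⁶ CFU/mL with 5, 10 and 20 µg/mL reserpine, next to a solvent match for each dose, untreated culture and uninoculated medium. When the untreated wells turn, around two days in, I'll compare them all.

Should reserpine wells alone trail, the compound is to blame and I'll take the highest dose with no delay. Should solvent wells trail as well, I'll cut or swap the solvent and start over. If everything keeps up, 20 µg/mL is allowed. Whichever dose I pick, I'll back it with colony counts every day for 96 hours.

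Then come the paired MICs, with identical solvent levels. Every isolate needs its own antibiotic-free reserpine, solvent-only and untreated wells, and I won't interpret a run where they turn at different times.

My calculation is MIC without reserpine ÷ MIC with reserpine. Four or more, on repeat runs, suggests efflux, though I won't have measured transport. I'll read that against the sequences, since efflux can accompany a target mutation. With no mutation detected, a fall of a hundredfold or more is possible. With one, I might see nothing, or about fourfold with high resistance remaining. No shift won't mean no efflux, because 5 µg/mL may not deliver the full effect.

I'll book the tolerance run first and draw up the MIC plates for 5 µg/mL unless it supports another dose.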